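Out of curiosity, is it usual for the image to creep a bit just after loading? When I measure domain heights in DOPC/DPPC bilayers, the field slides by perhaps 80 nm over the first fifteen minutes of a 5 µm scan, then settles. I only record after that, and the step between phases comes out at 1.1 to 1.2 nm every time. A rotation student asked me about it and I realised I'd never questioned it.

Yes, that's entirely usual. A slide of 80 nm over fifteen minutes is about 5 nm per minute, and under 2% of your field in total. Waiting for it to settle is just the right thing to do.

You can tell the student that it's mostly thermal drift. The sample, buffer, holder and head start at slightly different temperatures, and expand or contract as they equilibrate. A centimetre of steel or aluminium changes length by roughly 100 to 200 nm per degree, so a fraction of a degree is enough. The sample mount also relaxes after loading, and the piezo creeps for a while after the approach or a large offset.

Your step heights are largely immune because the tip crosses a domain edge in milliseconds, comparing the two phases before any appreciable drift occurs. A reproducible 1.1 to 1.2 nm is also in the expected range for gel DPPC domains in fluid DOPC, so there's no reason to change your routine.

For a nice demonstration, have the student save the settling frames next time and plot both the position of one domain and its step height against time. The position should level off while the height stays about the same.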